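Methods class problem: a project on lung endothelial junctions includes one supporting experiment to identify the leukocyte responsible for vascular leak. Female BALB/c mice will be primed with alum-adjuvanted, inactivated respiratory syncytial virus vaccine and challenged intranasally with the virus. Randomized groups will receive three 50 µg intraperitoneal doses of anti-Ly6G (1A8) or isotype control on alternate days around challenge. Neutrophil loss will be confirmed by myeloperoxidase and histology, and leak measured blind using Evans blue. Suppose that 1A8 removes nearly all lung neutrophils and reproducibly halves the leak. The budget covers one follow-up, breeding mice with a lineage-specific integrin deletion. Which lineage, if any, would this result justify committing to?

Evans blue tells me how much albumin-bound dye is in the lung, and the comparison tells me that giving 1A8 reduces it. Randomization, blinding and reproducibility make chance or scoring bias unlikely, and the isotype covers generic effects of injected antibody. To name a lineage, though, I need to know everything that 1A8 removed.

Ordinarily I would be comfortable with neutrophils, since 1A8 avoids the Ly6C cross-reactivity that makes anti-Gr-1 deplete monocytes. Incomplete depletion is also excluded by the premise. But alum-adjuvanted inactivated RSV followed by challenge in BALB/c mice produces a strongly Th2 response, typically with abundant lung eosinophils. As I recall, a subset of mouse eosinophils expresses Ly6G in IL-5-rich inflammation. I am unsure how large that subset would be here, or how efficiently these doses would clear it, but eosinophil granule proteins can increase vascular permeability. Losing those cells could give me the same halving of leak.

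Do my confirmations distinguish the two? Histology scored for neutrophils shows that they disappeared, without showing that they alone disappeared. Myeloperoxidase has the same limitation, and if it is measured by activity, eosinophil peroxidase can contribute to the signal. Every stated result could therefore hold with eosinophils driving the antibody-sensitive leak. Equally, nothing here positively implicates them, so switching to an eosinophil deletion would be a bigger gamble.

For a supporting experiment I might tolerate this ambiguity, but it would now determine my only breeding project, and the tissue needed to examine it is already being collected. I would stain spare sections from both groups for major basic protein and count eosinophils blind. If they are scarce or preserved, a neutrophil-specific deletion becomes a reasonable bet. If they fall substantially, whether through direct depletion or lost recruitment, the experiment cannot separate the lineages.

On the stated result alone, I would commit to neither lineage, because the risk of breeding the wrong mouse is real enough to wait for that count.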